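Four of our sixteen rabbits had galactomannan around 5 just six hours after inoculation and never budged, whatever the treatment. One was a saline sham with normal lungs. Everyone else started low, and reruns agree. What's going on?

Those four were most likely positive before you inoculated them. Some uninfected rabbits carry persistently high galactomannan, or something cross-reactive. Six hours is too early for infection to produce such levels, and the sham argues against the inoculum. An index of 5 may also be the assay ceiling, which would hide any treatment response, so subtracting baseline won't rescue the curves.

The source is uncertain, but I'd consider these, in order:

1. Something they were given could carry antigen, particularly gluconate-containing fluids such as Plasma-Lyte or some beta-lactam lots. Compare their records, test the actual fluids, flushes and drugs, and replace anything positive.
2. Antigen from feed, hay or bedding could be crossing the gut, especially after cytotoxic treatment. Look for a shared supplier, delivery or feed lot, and test extracts, remembering that feed is often positive anyway.
3. Their catheters or collection supplies could be contaminated, which reruns of the same serum wouldn't reveal. Compare a fresh ear bleed with a catheter sample, and run a collection blank.

The quickest check is stored pre-inoculation serum. High values on arrival point to diet or the supplier, while a rise after surgery or medication points to something administered. Also rerun the high samples at 1:10 and 1:100 in negative serum.

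Exclude baseline positives from the galactomannan analysis, blind to treatment, since they mimic treatment failures. Keep their other endpoints, report exclusions by group, and show results with and without them. Next time, screen on arrival and just before inoculation, and read the results before randomizing. Start with a cutoff of 0.5, confirm positives on a fresh bleed, and have reserves to replace persistent ones.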